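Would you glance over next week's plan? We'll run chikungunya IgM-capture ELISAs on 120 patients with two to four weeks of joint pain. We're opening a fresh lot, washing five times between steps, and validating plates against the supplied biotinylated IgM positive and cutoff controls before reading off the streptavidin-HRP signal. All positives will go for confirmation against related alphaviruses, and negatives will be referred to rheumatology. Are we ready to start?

Cross-reaction is what most people would query, and your confirmation step deals with it.

What catches my eye is that you're certifying a whole procedure with something that exercises only its beginning and end. The middle can then fail without raising any alarm.

Your controls stick to the capture antibody and pick up streptavidin by themselves. The middle, for a patient, consists of antigen and detection antibody. If the fresh lot is defective in either, even all your true positives could read negative on a passing plate. Those patients would reach rheumatology with chikungunya apparently excluded, and confirmation would never catch it, since only positives get sent.

Hold off until you have tried the lot on 8 to 10 sera of known status, including negatives and both weak and strong positives. Run the old lot beside it if any remains. Then reserve wells in every run for a negative serum and a modest but steady chikungunya IgM positive, confirmed by another method. Refer patients as negative only when that serum comes up positive in their run. If it doesn't, reject the run and retest, regardless of the supplied controls.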